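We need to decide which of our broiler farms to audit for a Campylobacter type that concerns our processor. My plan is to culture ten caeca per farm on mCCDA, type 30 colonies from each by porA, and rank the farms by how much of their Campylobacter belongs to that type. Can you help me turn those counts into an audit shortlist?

Deep-sequence porA directly from the caecal contents before ranking any farm. When caeca hold several types, 30 picks often miss abundant ones that grow on the same plate, and a type supplying every pick can make up just a fifth of direct reads. Unequal growth on agar or PCR bias may contribute to the gap. Colony counts could therefore clear a heavily affected farm and implicate a minor contributor.

Save the isolates you need, then sequence each plate's pooled growth to learn what is culturable. Shortlist the farms by the target type's share of direct reads.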